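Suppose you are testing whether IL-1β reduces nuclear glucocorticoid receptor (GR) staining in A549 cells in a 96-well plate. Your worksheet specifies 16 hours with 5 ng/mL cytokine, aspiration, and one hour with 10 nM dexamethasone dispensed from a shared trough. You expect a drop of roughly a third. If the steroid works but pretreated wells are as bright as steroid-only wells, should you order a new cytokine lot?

**First suspect.** The shared trough contains no IL-1β, so the cells spend the steroid hour without it. Under that schedule, even fully active cytokine gives no clear drop. The expected reduction of about 30% applies only when overnight exposure continues through the challenge.

**Correction.**

1. Keep the 16-hour pretreatment, since adding IL-1β only with the steroid also gives no clear drop.
2. Fill a separate trough with 10 nM dexamethasone plus 5 ng/mL IL-1β, and use it on the pretreated wells for one hour.
3. Give steroid-only, vehicle and cytokine-only controls the same aspirations and refills.
4. Calculate 100 × nuclear intensity / steroid-only nuclear intensity, and expect about 70.
5. Record cytoplasmic and total GR as well. IL-1β lowers receptor levels, so dimmer nuclei may reflect less receptor as well as impaired transport.

**Confirmation.** IL-1 receptor antagonist at 1 µg/mL prevents the inhibition when present from the start of pretreatment to the end of the challenge.

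Hold off on the order, and rerun the plate with your current lot in both media.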